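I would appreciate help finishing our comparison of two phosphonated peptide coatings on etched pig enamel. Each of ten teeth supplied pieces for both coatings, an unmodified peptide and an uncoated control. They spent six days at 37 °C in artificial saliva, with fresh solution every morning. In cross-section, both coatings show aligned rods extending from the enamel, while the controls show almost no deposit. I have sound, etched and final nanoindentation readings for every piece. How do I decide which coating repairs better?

A standard paired comparison will answer this. The growth medium becomes a concern when a highly supersaturated bath lays down disorganized mineral on everything, probably by spontaneous precipitation, and obscures what the coatings can do. You used artificial saliva for six days and your controls stayed nearly clean, so you can analyze the measurements as they stand.

1. Exclude faulty indents, such as those on cracks, using the same criteria throughout. Average the remainder for each piece and stage.
2. Express hardness recovery as 100 × (final − etched)/(sound − etched).
3. Within each tooth, subtract one coating's recovery from the other's. Your sample size is ten teeth, however many indents you made.
4. Plot those differences and report their mean with a 95% confidence interval. A paired t-test is suitable if they look reasonably normal.
5. Show both controls alongside, with the micrographs documenting continuity between old and new mineral.

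Prefer the coating with higher recovery if the interval supports a difference that matters in practice. Otherwise, report that these data do not separate them.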